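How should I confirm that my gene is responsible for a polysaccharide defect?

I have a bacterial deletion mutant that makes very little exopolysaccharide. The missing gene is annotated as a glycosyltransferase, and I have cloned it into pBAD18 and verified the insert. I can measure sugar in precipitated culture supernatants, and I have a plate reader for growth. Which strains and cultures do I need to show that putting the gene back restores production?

The usual approach is to add 0.2% arabinose and judge rescue from that culture, but this can make you reject the correct gene. A multicopy plasmid may leak enough enzyme without inducer, while full induction can push production back down to the mutant level. Treat the uninduced culture as a primary test, and check what induction does to the wild type.

1. Make four strains: wild type and mutant, each with empty vector or your construct.
2. Grow starters without arabinose. Leave glucose out of the assay medium, since it represses the leak you may need.
3. Split each strain between zero and 0.2% arabinose. Ideally, include 0.0002%, 0.002% and 0.02% as starting points, remembering that low doses can induce cells unevenly.
4. Follow growth, harvest at a comparable phase, and divide polysaccharide by cell density. Division alone cannot correct a long lag.
5. At every dose, calculate percent rescue as 100 × (C − M)/(W − M). C is the mutant with the gene, and M and W are the empty-vector mutant and wild type at that dose.

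Read the zero-arabinose result first. Reproducible rescue there is complementation, even if induction abolishes it. Work at the lowest dose that gives nearly wild-type production and normal growth.

Next, compare the two wild-type strains. If inducing the gene reduces production or slows growth, failed rescue at that dose is uninformative. If the wild type is unharmed and rescue is partial, raise the dose. If nothing works, try a single copy under the native promoter before abandoning the gene.

Check a second phenotype if you can, such as lipopolysaccharide banding, allowing that it may need a different dose. The evidence for suppression by induction is narrow, and the mechanism is unknown. Your gene may need inducer, so always run both conditions.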